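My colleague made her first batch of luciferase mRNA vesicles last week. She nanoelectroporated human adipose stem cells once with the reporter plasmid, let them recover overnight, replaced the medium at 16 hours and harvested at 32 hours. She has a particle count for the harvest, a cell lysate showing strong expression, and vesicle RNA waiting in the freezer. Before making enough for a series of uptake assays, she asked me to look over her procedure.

The step I would change is the morning medium replacement, because it probably sent her best vesicles into the waste flask. Her schedule assumes that export trails expression by many hours. After this kind of poration, vesicle mRNA can crest alongside cellular mRNA at roughly 8 hours and drop steeply afterward. Particle output crests around 4 hours later.

Neither of her readouts would reveal that loss. Cells go on expressing the transcript after loading has faded, and even a pulse without plasmid boosts secretion. Simply leaving the medium on for all 32 hours would dilute the loaded vesicles with later, emptier ones.

I recommended one pilot before scaling up. Starting at the pulse, she should save and replace the medium every 4 hours through hour 32, with untreated cells and cells pulsed in buffer alongside. She should purify small vesicles from each fraction by size exclusion and count the total particles, N. After DNase treatment of the RNA, she should measure total luciferase copies, M, against synthetic mRNA standards. If the early signal looks suspiciously strong, wells without reverse transcriptase will show whether plasmid accounts for it.

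M/N then gives each fraction's loading. Adding fractions from time zero gives the yield, ΣM, and the loading of the pool, ΣM/ΣN. Her cutoff belongs where another fraction would raise the particle total substantially while barely raising the copy total. She can pencil in 0–16 hours, the very period she discarded, and try ending at 8–12 hours if copies per vesicle matter most. Finally, she should verify that the pool holds full-length transcript and makes recipient cells produce luciferase.

I cautioned her that these hours have little replication behind them and may shift with her device or construct. Her own curves should set the schedule.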